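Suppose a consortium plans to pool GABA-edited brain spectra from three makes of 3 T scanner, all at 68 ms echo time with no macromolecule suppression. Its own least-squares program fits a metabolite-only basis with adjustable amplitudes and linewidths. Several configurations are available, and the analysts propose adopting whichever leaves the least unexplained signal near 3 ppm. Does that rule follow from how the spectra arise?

Write the local difference spectrum as

y = G + M + U + B + noise,

where G is GABA, M is co-edited macromolecule signal at 3.0 ppm, U is the 3.2 ppm feature of uncertain origin, and B is baseline. The target, GABA+, is G + M.

The program minimises R = ‖y − a·g(w) − b‖², with amplitude a, GABA shape g of width w, and fitted baseline b. Allowing more widths can never raise the minimum, and R rewards covering U just as it rewards covering G. Smaller R therefore cannot establish correct assignment.

Default jMRUI QUEST shows such spreading, with poorer tracking of grey matter fraction, an accuracy proxy. The algebra does not settle why tracking suffers, and for this program it is a risk to check.

Give M its own term, m(f) ∝ exp[−4 ln 2 × (f/14)²], with f in hertz from 3.0 ppm, scaled to two protons. This is negligible at 3.2 ppm, about 25 Hz away. Report its sum with GABA.

Because w remains adjustable, overlay the components on each scanner's mean from 2.8 to 3.4 ppm, and try capping w if needed. Adopt a configuration whose peak avoids U and whose baseline stays out of the peak.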